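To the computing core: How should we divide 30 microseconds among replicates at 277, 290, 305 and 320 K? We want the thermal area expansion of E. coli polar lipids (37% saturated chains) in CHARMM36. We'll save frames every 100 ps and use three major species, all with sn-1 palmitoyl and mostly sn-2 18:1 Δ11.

Reply: Every replicate would share one abridged version of a complex composition. Abridging can favour easily packed components and remove diversity that probably sustains disorder, and repetition can't average away that bias.

With 50% saturation and no minor chains, your coldest bilayer may partly gel, making the fitted expansion precise but too steep.

Models limited to dominant native chains can be too ordered, so settle the recipe before scheduling. Restore saturation with a PG carrying two cy17:0 chains, and offset lost variety by shifting the double bond inward, to non-native Δ9. Use 23% of that PG, 72% POPE and 5% cardiolipin (two palmitoyls, one oleoyl, one cy17:0). Since other groups report mixed outcomes, reserve half your allocation for a full-composition check. Give each model three two-microsecond runs at 277 K and three one-microsecond runs at each other temperature, then compare areas, slopes and cold-end curvature.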